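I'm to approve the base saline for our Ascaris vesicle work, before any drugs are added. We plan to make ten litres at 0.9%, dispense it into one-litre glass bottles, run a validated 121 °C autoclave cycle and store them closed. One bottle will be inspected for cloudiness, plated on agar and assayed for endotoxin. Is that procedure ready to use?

I would be calling something clean on the strength of tests that see only certain microbes. Organisms without the necessary traits give the same negative as an empty bottle. In gut worm cultures, mycoplasma does exactly that, escaping plates and endotoxin assays and then collecting with the vesicles. That is why the worms need ciprofloxacin during washing and culture, with a specific test on every day's harvest.

For this to mislead me, though, mycoplasma needs a way to be alive in the sample. This saline is autoclaved in its final bottles and has never touched a worm. Lacking a wall protects mycoplasma from penicillin, but gives no protection from steam. Endotoxin can outlast autoclaving, and we already measure it. I'll approve the procedure as written.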